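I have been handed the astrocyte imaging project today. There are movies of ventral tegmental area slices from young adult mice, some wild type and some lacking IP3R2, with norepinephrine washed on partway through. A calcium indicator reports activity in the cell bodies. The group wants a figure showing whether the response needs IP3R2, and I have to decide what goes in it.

I will open the wild-type movies first, because a quiet knockout means nothing beside a quiet control. Almost every soma can respond at 10 μM, but labs get conflicting results and nobody knows why. If ours are flat, I will ask for hippocampal slices as a positive control.

My instinct is to plot percent responding. However, most knockout cells in this region may still cross threshold, leaving two similar bars even if their signal has shrunk to around a third. The figure needs peak height, area under the curve and example traces.

I will choose cells regardless of activity and calculate (F − F0)/F0 from pre-drug frames, since a rolling baseline could subtract away a steady rise. My window will be the minute after the whole field passes its baseline mean plus two standard deviations.

I expect big oscillations in controls and low plateaus in knockouts, which would make peak frequency useless. Support for that expectation is thin, though, so I will inspect our traces before writing the legend.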